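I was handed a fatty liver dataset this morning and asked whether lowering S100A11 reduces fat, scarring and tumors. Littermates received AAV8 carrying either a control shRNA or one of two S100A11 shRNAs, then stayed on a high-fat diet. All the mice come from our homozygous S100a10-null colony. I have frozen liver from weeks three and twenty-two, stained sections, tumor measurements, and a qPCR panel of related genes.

Most people would begin by confirming target loss, looking over the related genes and comparing each knockdown arm with the controls. Is there any reason for me to do otherwise?

The complication I remember is that months of S100A11 knockdown can partly deplete liver S100A10 protein without showing up in qPCR or short cultures. That could make the fibrosis benefit look larger and hide protection against tumors. The evidence is narrow, and labs disagree about which way S100A10 loss moves steatosis. With ordinary mice, I would check by blotting treated livers and add an S100A10-only group if the protein fell.

But these mice are all S100a10-null, controls included. They have no S100A10 for the treatment to remove, so its depletion cannot explain a difference between arms. An S100A10 knockdown group would tell me nothing. The standard analysis is right, and I will go ahead with it.

1. I will measure S100A11 by RT-qPCR and western blot, normalize to reference genes and total protein, and divide by the control mean.
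2. I will do this at both collection times, because strong early suppression may have weakened by the end.
3. I will review the related-gene panel as usual.
4. I will score lipid and collagen on coded sections, treating each mouse as one observation. Unchanged fat at week three will not worry me, since improvement can take months.
5. I will analyze tumor count and tumor volume separately, as one can move without the other.
6. I will compare each shRNA with the control, report effect sizes with confidence intervals, and see whether the two constructs agree.

If suppression holds and both constructs give the same answer, I will read the differences as effects of lowering S100A11 in this genetic background, which I will name in the report.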